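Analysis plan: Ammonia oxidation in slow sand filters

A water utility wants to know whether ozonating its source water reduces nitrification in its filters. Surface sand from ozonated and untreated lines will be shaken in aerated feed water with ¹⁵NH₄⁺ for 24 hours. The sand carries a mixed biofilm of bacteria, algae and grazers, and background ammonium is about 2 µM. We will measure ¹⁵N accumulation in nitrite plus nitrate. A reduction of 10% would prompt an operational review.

The primary analysis will use ammonium's measured ¹⁵N fraction, F, at 0, 8, 16 and 24 hours in every flask. Oxidation will equal the product ¹⁵N accumulation rate divided by time-averaged F.

Initial F is an inadequate divisor because the biofilm releases unlabeled ammonium. If ozonation accelerates that release, unchanged oxidation could appear to cross our 10% threshold. Neither replicate precision nor a linear fit would reveal the error.

As an independent check, both lines will have companion flasks containing ¹⁵NO₂⁻ and unlabeled ammonium. Primary flasks will receive unlabeled nitrite so that additions match. We will measure nitrite and nitrate concentrations and labeling, removing nitrite with sulfamic acid before nitrate analysis. With f denoting nitrite's mean ¹⁵N fraction over each interval:

- Nitrite oxidation = Δ[¹⁵NO₃⁻]/(f × Δt).
- Ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation.

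Because biofilms may consume nitrite in other ways, this check will count only if label leaving nitrite is recovered in nitrate. We will recommend review only for a reduction that persists after correction or in valid companion flasks.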